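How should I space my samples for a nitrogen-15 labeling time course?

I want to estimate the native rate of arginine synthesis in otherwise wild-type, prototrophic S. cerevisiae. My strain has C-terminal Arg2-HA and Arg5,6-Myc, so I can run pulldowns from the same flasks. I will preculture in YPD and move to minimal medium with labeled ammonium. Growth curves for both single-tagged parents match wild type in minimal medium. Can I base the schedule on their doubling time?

Best answer: Hold off on the schedule, because your strain may make too little arginine to grow. Those two C-terminal tags can cause auxotrophy together while being harmless separately, and YPD conceals it. This happens even though Arg5,6 cleavage should leave the kinase that binds Arg2 untagged. The evidence is from plates in one background, so check your constructs.

Wash wild type, both parents and independent double-tagged isolates. Spot tenfold dilutions from OD 0.5 onto YPD and onto minimal plates with and without 1 mM arginine. If only the doubles fail, and arginine rescues them, the pair impairs the pathway you are measuring. Also calculate log2(final OD / starting OD) in liquid minimal medium and redilute, since reserves might fund one or two doublings. Repeat for any mutant you add later, as genotype can change which pair fails.

If growth is normal and sustained, use that strain's own doubling time. Otherwise, label a single-tagged strain, or retag and retest. Adding arginine would dilute your label and suppress the synthesis you want to measure.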